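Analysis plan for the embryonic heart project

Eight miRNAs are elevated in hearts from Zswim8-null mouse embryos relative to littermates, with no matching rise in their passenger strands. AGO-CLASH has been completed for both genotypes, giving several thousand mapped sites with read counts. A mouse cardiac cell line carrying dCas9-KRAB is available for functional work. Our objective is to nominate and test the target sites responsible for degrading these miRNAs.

Candidates will be prioritized by conserved pairing and 3′ binding energy. Chimeras will serve only to document binding, with no high count threshold. Their numbers depend on expression and ligation as well as binding, so sorting on them can place ordinary targets above true triggers.

1. Peaks will be widened about 10 nucleotides upstream to include the 3′-pairing region, and each duplex will be predicted.
2. Eligible sites must carry a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer match and fall in a 5′ UTR, 3′ UTR or noncoding RNA, even a mostly nuclear one.
3. Duplexes will be excluded if consecutive mismatches after the seed exceed seven, or if the miRNA's last 13 nucleotides lack six consecutive pairs.
4. Vertebrate phyloP must be positive over both the seed match and the segment that pairs with the 3′ end.
5. Remaining sites will be ranked by RNAhybrid minimum free energy using the miRNA's 3′ region alone, with the most negative first. This scores the pairing that usually switches AGO into its degradation-prone conformation.
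6. Because the approach has a mixed record elsewhere, we will verify that known triggers rank near the top. This check is partly circular, as such triggers inspired the filters.
7. About three candidates per miRNA will advance, provided that the cardiac line expresses them and shows ZSWIM8-dependent loss of that miRNA.
8. A CRISPR interference hit will require two guides that each elevate the miRNA but not its passenger strand.
9. Hits will be accepted only after deletion of the endogenous site, assessed with and without ZSWIM8. Any remaining response to ZSWIM8 loss will prompt combined deletions, since a dominant trigger can conceal a minor one.

We expect most candidates to fail. Where none validates, we will examine redundancy, knockdown depth and differences between heart and cell line before loosening the filters, which exclude unconserved sites and those with little 3′ pairing.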